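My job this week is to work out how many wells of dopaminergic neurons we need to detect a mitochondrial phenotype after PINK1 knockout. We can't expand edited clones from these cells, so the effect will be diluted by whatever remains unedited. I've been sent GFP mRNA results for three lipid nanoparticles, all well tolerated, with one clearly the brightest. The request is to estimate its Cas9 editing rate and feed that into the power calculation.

The well count depends heavily on the knockout fraction. If the effect scales with that fraction and noise stays similar, halving it roughly quadruples the wells.

Can fluorescence supply that number? It can't even tell me which particle to use. Delivering short GFP mRNA is a different task from getting long Cas9 mRNA and a guide to act together, and a far brighter particle can give half the edits in the very same neurons. There is too little evidence to say how common that is, so I'll treat both the direction and the size of the gap as unknown.

I'll request a pilot with all three particles carrying Cas9 mRNA and our modified PINK1 guide in equal masses. Triplicate wells will get 125 ng total RNA per 20,000 cells in 100 µL, and another set will get less. After two weeks I'll sequence, then compare mean indel fractions and survival within each dose. Once fresh particles on a second differentiation confirm the choice, its frameshift frequency can inform my power calculation.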